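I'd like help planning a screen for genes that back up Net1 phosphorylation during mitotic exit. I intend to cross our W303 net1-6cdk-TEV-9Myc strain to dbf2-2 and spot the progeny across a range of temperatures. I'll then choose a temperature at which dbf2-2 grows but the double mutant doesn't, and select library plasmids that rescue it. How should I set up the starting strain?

First rebuild net1-6cdk untagged at its native locus in W303, and sequence it. Untagged, it suppresses dbf2-2, whereas a brief report has your tagged version worsening it. Your screen could be rescuing a defect that the substitutions don't cause.

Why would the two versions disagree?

That is unsettled. The tag could be responsible, alone or with the substitutions, but so could a hidden strain difference.

Spot both double mutants beside the singles on the same plates, at temperatures revealing either better or worse growth. Design the screen around the untagged result, expecting suppression.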